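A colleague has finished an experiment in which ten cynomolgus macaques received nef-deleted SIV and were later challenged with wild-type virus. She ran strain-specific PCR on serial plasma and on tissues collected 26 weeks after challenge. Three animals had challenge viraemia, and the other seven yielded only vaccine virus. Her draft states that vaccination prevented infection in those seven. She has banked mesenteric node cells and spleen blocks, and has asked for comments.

Examine the seven animals for Nef-specific T cells and wild-type Nef protein before saying that infection was prevented. A virus that entered and was then contained could give exactly these PCR results. Because the vaccine lacks intact Nef, that protein offers a separate record of the challenge.

Stimulate the banked cells with overlapping Nef peptides, leaving out any fragment the vaccine retains. Measure intracellular IFN-γ, TNF-α and IL-2, and subtract the medium-only background. Have spleen stained with an antibody specific for wild-type Nef and read blind beside uninfected, vaccine-only and challenge-only sections. A blank slide is no reason to skip the cells, as memory can outlast antigen.

The revised table should distinguish the three overt superinfections, any probable controlled or cleared infections with reproducible traces, and animals with valid negative assays and no anti-p27 boost. Label that last group "no evidence of infection", and leave borderline cases indeterminate.

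The accuracy of these assays is unknown, so check background in vaccinated, unchallenged animals and confirm that the vaccine deletion remains intact.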